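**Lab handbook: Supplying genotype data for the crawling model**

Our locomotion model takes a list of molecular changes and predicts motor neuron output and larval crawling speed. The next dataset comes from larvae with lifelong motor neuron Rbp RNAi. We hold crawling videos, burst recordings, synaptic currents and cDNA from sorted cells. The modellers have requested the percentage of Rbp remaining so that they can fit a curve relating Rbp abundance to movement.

Send a panel of measurements with the Rbp value. A curve fitted to Rbp alone assigns it the effects of everything else that fell, even when predicted off-targets are unaffected.

1. **Assay unc-13, cac and Rim alongside Rbp.** This step matters most. Expect that unc-13 mRNA may be halved, with protein loss close to that from direct silencing. Add stj if wells permit.

2. **Add Shaker, Shab, Hk, qvr and SKIP.** These potassium channel and modulator transcripts can drop by one to two thirds, which could alter bursting. Include eag or para to reveal a general decline.

3. **Check both the reporter and Dicer-2.** Dicer-2 expression can vary between genotypes whose reporter levels agree.

4. **Match driver, transgenes and insertion site in controls.** Prefer a non-targeting hairpin, since RNAi itself may shift expression. Where feasible, profile unc-13 RNAi too, which benchmarks the loss and tests reciprocity. Do not assume that effects run both ways.

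5. **Convert Ct values to relative abundance.** Compute Q = E^(control Ct − knockdown Ct), with E the amplification factor per cycle. Report Q(gene)/√[Q(αTub84B) × Q(EF1α)] to correct for input, provided both references are stable.

6. **Set replication from the scatter between sorts.** Aim to resolve decreases of 30–50%. Apply no fixed knockdown threshold, because losing half a transcript can accompany losing most release.

7. **Enter "unchanged" only when the confidence interval excludes meaningful loss.** Verify reductions by summing antibody signal within each Brp-marked active zone, since release depends on synaptic protein.

8. **Label the genotype a combined perturbation if partners fall.** Test the coupling with a mutant or non-overlapping hairpin. An Rbp-specific parameter requires partner restoration or a manipulation that spares the partner.

Tell the modellers that these expectations rest on limited evidence from one neuron class, and that each partner's contribution remains unknown. They should fit our measured values.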